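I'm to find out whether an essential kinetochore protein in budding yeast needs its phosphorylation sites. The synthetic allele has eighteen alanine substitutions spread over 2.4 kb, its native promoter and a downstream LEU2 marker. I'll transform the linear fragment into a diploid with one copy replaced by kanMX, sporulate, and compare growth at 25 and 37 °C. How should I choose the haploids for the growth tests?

I'll be selecting for one part of a long piece of DNA and trusting the rest to come along, in a cell that still holds the original sequence. Wherever that is so, the unselected changes can be put back, probably because recombination or repair copies from the original. The selected part arrives either way.

Here I select LEU2, while the diploid's intact chromosome offers the wild-type codon at all eighteen positions. A colony could gain LEU2, lose kanMX, pass junction PCR and still have a few serines restored. That would push my result toward normal growth. If the full allele is lethal, the survivors would be precisely the incomplete or otherwise rescued ones, and I'd declare essential sites dispensable.

So a multisite allele can lose mutations even while correctly replacing the deletion, and I must choose haploids by sequence. I'll take them from several independent transformants, amplify the entire gene from genomic DNA and read all eighteen codons, especially those near the fragment ends or far from LEU2. Mixed peaks would suggest an extra wild-type copy. If marked spores die, I'll sequence the integrated allele in their parent diploid. If sites keep reverting, I'll supply the complete allele on a centromeric plasmid, recover deletion haploids carrying it, verify it again, and compare them with wild type on the same vector.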